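A worm geneticist would naturally assume that a GFP fusion is sound if its abundance is normal and the animals look well. Tagged LIN-28, a regulator of development, meets both conditions but is slightly underactive. Mutations that raise its level can consequently seem harmless, although they delay development in untagged worms.

An enzymologist places similar trust in a positive control. Yet a kinase fused to the purification tag GST can handle its known substrate normally while phosphorylating another that the free enzyme leaves alone. The reason is unresolved. These cases share a pattern: a fusion passes the customary test while subtracting a real result or adding a false one.

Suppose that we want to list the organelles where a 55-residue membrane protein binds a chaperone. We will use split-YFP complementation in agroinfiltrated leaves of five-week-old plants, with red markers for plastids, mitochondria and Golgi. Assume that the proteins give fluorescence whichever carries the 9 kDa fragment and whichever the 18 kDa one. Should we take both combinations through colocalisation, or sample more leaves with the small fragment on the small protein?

Here the customary test is fluorescence, and it says nothing about whether a protein of about 6 kDa still travels normally under a heavier attachment. A true compartment could disappear, as the worm's defects do, or a spurious one appear, like the extra substrate. More leaves would reproduce either error.

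Take both combinations. Reciprocal pairings can fluoresce at different sets of organelles, probably because a fragment interferes with targeting, and the lighter tag is not reliably safer. Prepare six mixes, covering each pairing with each marker, and score about ten regions for each, across three experiments. Begin at OD600 0.1 per strain, titrate, and test the small protein's opposite terminus. Because removing these tags removes the signal, the untagged comparison needs another method, so confirm disputed compartments by immunolocalisation.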